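Raising calcium from 5 to 30 mM does nothing for the binding of yeast mannan, a polysaccharide, to the immune protein that recognises it. Carboxylated mannan, however, recovers part of its lost signal, possibly through charge screening. The standard buffer overstates the damage done by modification.

Likewise, DNA lesions bearing a peptide seem to resist the repair enzyme APE1 in its usual buffer. Lower the magnesium and pH, and they are slowly cut, although nobody knows why. In each case, modifying a molecule also shifts the conditions it needs.

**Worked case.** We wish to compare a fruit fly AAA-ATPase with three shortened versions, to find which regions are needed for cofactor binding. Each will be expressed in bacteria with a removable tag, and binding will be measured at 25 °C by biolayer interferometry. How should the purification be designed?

The truncations are our modified molecules, and a recipe optimised on full-length protein would be the standard buffer. A deletion that merely increased dependence on nucleotide could be mistaken for removal of the binding site.

Varying the assay buffer may not suffice here. In one AAA-ATPase, ADP during purification changes which mutants appear defective, and the differences survive brief incubation with ATP. Whether the fly enzyme shares this behaviour needs a pilot. Divide the cells for all four proteins before lysis, and purify with either no nucleotide or 1 mM ADP at every stage. Assay at matched ATP and ADP concentrations against the corresponding full-length preparation. Binding after either purification would show that the missing region is not strictly required.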